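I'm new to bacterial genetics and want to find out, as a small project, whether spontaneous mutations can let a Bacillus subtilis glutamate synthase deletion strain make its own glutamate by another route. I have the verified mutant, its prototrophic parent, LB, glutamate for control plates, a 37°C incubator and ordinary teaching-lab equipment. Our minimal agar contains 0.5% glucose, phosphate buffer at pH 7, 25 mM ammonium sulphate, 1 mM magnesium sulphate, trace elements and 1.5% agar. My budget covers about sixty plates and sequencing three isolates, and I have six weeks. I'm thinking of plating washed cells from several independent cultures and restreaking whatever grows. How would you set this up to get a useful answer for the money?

Your selection is sensible. A deletion cannot simply revert, the prototrophic background should need no other supplements, and washing and restreaking will eliminate most growth on carried-over nutrients. Independent cultures also keep you from sequencing siblings.

The bigger risk is empty plates even though a bypass is possible. A mutation can switch on an enzyme, but that enzyme still needs enough substrate to run in the useful direction. B. subtilis glutamate dehydrogenases normally break glutamate down and have poor affinity for ammonium. Aspartase could instead make aspartate from fumarate and ammonium, with transamination then yielding glutamate, but it too needs plentiful substrates. Your 50 mM ammonium is ample for normal assimilation yet might be marginal for these routes, and glucose represses the citric acid cycle that supplies their carbon skeletons. On your recipe, growth might therefore require two mutations, which would almost never arise together in the cells on one plate. I cannot be sure of that, but a second medium is a better use of money than more identical plates.

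I would make half the selection plates to your recipe and half with 100 mM ammonium sulphate plus 0.5% neutralized malate, which is readily used alongside glucose and feeds fumarate. Grow six independent LB cultures, wash twice, and spread a few hundred million cells from each on two plates of each medium, using 24 plates. Use four more to confirm that both media support the parent, and the mutant when given glutamate. Incubate them bagged at 37°C for up to two weeks, keeping the remaining plates for restreaking twice on both media beside the original mutant. By week four, send three stable isolates from different cultures for sequencing. Different mutations in the same gene are strong leads, while identical variants in all three were probably inherited. If nothing grows, report that no bypass was detected under these conditions.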